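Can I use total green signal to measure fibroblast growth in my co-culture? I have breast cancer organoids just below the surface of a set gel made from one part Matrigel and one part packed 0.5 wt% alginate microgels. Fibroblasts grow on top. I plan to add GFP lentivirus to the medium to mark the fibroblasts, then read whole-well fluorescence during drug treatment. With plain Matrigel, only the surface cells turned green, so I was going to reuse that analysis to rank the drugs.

Best answer: Your signal would probably include tumor cells and could misrank the drugs. Plain Matrigel shielded your organoids, but this composite largely removes that protection, despite conventional alginate's tight mesh. Expect most organoids, possibly nine in ten, to acquire some GFP. Transduce the fibroblasts separately, wash away free vector, and then add them. Evidence across lines and reporters is limited, so check by adding vector over an organoid-only composite well and imaging it a few days later beside a vector-free well. Do not assume that embedded cells stay dark.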